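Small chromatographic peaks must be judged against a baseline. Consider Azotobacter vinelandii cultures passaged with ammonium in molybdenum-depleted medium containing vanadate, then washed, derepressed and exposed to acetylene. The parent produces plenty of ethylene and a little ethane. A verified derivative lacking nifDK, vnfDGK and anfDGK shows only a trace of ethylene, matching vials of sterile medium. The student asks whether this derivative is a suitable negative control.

It is suitable. Trouble arises when a strain lacks only vnfDGK and anfDGK, because under these conditions it accumulates NifDK, which plausibly accepts vanadium cofactor and can give parent-level ethylene and ethane. The present derivative also lacks nifDK, so it has no nitrogenase catalytic protein to receive any cofactor.

Proceed in the ordinary way. Subtract the control's reading for each gas from the parent's, convert to nanomoles, and divide by incubation time, culture volume and OD600. Report the corrected ethylene rate as the parent's total acetylene-reducing nitrogenase activity.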